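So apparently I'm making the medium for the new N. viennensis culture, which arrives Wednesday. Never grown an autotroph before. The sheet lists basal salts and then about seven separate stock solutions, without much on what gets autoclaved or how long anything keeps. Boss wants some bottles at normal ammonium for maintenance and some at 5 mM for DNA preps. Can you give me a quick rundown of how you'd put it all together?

Autoclave the basal salts, let them cool completely, then add the sterile stocks. These are the usual amounts, but follow your sheet where it differs.

1. Dissolve 1 g NaCl, 0.4 g MgCl₂·6H₂O, 0.1 g CaCl₂·2H₂O, 0.2 g KH₂PO₄ and 0.5 g KCl per litre of ultrapure water, and autoclave. This keeps for months. If it precipitates, autoclave the phosphate separately.

2. Prepare the stocks. Filtering them all at 0.2 µm is simplest, and never autoclave the pyruvate or vitamins. Refrigerate them, with iron and vitamins in the dark. Most last several months, but remake bicarbonate monthly, keep it tightly capped, and freeze pyruvate in aliquots.

3. To each litre, add 10 mL HEPES stock (1 M in 0.6 M NaOH), 2 mL of 1 M bicarbonate, and 1 mL each of trace elements, 7.5 mM FeNaEDTA, vitamins and 1 M sodium pyruvate. Bicarbonate is the carbon source, while pyruvate removes peroxide that otherwise stalls growth.

4. Split the batch and add 1 M ammonium chloride at 1 mL per litre for maintenance or 5 mL for DNA preps. Give the DNA bottles another 1.5 mL of pyruvate per litre (2.5 mM total), even if the sheet lists just one amount. It gets used up as ammonia is oxidized, so a good working rule is at least half as much pyruvate as ammonium. Check that a sample is near pH 7.5, and use the medium within a week or two.

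5. Use sterile polystyrene containers or acid-washed glass, since detergent residue inhibits growth. Leave at least half the volume as air, inoculate at 5 to 10%, and incubate capped at 42 °C, dark and unshaken, alongside an uninoculated control.

Make the medium Tuesday and prewarm it. On Wednesday, start two or three maintenance bottles and save the leftover inoculum. Follow nitrite by Griess assay, because you'll see little or no turbidity, and transfer when about two thirds of the ammonium is used, usually in one to two weeks.

Start the 5 mM bottles once those are growing. They can outrun the buffer, so add bicarbonate if the pH nears 7, and harvest when nitrite production slows, even if ammonium remains. Check cell numbers and look for contaminants first, since cells short of pyruvate can keep making nitrite without dividing, and extra pyruvate encourages bacteria.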